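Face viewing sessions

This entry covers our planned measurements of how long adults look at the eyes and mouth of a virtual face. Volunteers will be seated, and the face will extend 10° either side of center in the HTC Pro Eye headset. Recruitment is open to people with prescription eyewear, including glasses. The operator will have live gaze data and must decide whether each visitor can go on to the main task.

1. Warm the headset until all lenses stay clear when worn, because fog is commonest before it warms.
2. Fold the bottom rubber flaps down, check that they stay down, and calibrate with glasses on. In informal experience, frames tend to press the flaps over the tracker's illuminators, and calibration generally passes once they are lowered.
3. After a failure, inspect flaps and fog, refit and retry. A clear view does not rule out covered illuminators, and blaming the prescription can waste a trackable volunteer.
4. Validate everyone, since a pass can hide poor tracking. Present head-fixed targets spanning the face's area and depth. Discard 0.5 s per target, then take the mean (accuracy) and standard deviation (precision) of gaze-to-target angle over 1 s.
5. Use regions piloted with glasses wearers, whose data remain worse on both measures after calibration.
6. Proceed if eyes and mouth are distinguishable. Otherwise repeat step 3 and remeasure. Exclude only after trying the visitor's own contacts or, if they calibrate, larger and more separated targets.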